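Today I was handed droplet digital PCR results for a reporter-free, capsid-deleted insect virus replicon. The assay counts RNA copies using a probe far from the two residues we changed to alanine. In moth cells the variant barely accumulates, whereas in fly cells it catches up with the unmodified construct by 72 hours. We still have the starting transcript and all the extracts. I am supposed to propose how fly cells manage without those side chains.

That probe counts mutant and revertant genomes alike. Three days could let restored wildtype outgrow the variant inside individual fly cells, leaving me explaining a tolerance that doesn't exist.

So I'll read the sequence before proposing anything. I'll treat the transcript and fly extracts with DNase, run RT-PCR over the alanine codons, control for DNA by omitting reverse transcriptase, and inspect the chromatograms. If wildtype height divided by total height increases at those bases, both insects need the residues for normal replication. I'd then reisolate and verify the clone and repeat, since carryover could also supply wildtype.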